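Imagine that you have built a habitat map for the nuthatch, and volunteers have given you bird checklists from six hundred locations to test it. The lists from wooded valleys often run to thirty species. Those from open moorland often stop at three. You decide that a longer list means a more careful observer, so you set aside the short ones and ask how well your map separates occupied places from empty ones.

Notice that you have just thrown away the moors, where the map got its easy absences right. The remaining absences lie in promising woodland. Specificity, TSS and AUC can therefore fall, while sensitivity and precision rise, with the map unchanged.

That outcome isn't guaranteed, so check whether absences on long lists are more often predicted suitable than those on short lists. Then hold the threshold fixed, score everything, and raise the minimum list length stepwise, recording counts and prevalence. Use those steps to ask whether your map consistently beats a rival scored on the same lists.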